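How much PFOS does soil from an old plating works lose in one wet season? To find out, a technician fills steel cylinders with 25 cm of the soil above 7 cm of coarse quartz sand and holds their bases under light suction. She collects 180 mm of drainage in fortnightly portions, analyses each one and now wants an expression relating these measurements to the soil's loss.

The sand is under suction, so it contains air-water interfaces that retain PFOS. At concentration C, unit volume stores θC in water and KAC at interfaces, with water content θ, partition coefficient K and specific interfacial area A. Drainage D supplies DC, so loading thickness L requires D = L(θ + KA).

Tentative values (θ = 0.07, K = 0.15 cm, A = 43 cm⁻¹) give 65 mm per centimetre, or 455 mm against her 180. She must therefore extract the moist sand and add its PFOS to the leachate's. Future beds should be omitted or sized below a tenth of drainage, then tracer-tested unsaturated.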